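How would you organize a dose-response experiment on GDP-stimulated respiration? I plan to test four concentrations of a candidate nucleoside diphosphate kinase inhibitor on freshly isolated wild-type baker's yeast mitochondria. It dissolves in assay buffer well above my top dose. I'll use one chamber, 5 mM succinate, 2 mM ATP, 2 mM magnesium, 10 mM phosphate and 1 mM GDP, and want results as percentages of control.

Best answer. Precipitation spoils many dose curves, but your solubility margin removes that concern. The delicate part is taking a common denominator from measurements made one after another. If the material has an initial response that it never repeats, including that response in the denominator distorts every point together. Counterbalancing is no cure, because there is no second such reading to put on the other side.

In your system, the first GDP trace can reach about 2.3 times baseline, whereas subsequent aliquots reach about 1.25 times and stay there for hours. Define the first increment as 100%, and even inactive doses will read near 20%, suggesting a very potent inhibitor. The evidence is limited to one strain, so let your own controls establish the size.

Add ATP before succinate to steady the baseline, and start with an untreated GDP trace that you have committed to reporting on its own. Begin vehicle traces 15–30 minutes later, taking each response as the post-GDP rate minus its baseline. Once two in succession agree within your usual repeatability, interleave the doses with further vehicle traces in balanced order, and use those interleaved controls as 100%. The full response will be only about 50 nmol O/min/mg, so choose replication from its scatter. Make the last trace another vehicle, to verify that your denominator stayed constant.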